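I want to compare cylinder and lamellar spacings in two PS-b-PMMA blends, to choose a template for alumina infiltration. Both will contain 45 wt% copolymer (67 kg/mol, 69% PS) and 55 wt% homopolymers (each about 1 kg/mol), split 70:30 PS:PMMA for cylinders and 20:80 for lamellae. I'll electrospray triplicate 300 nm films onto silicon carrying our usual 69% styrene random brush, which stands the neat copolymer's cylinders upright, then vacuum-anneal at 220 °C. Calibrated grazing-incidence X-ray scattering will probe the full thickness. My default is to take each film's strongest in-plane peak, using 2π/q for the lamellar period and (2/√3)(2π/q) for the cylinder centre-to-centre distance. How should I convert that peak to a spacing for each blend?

The conversion depends on what structure is in the film when the beam reaches it. As weighed out, the copolymer contributes 0.45 × 0.69 = 0.31 PS, making the blends about 70% and 42% PS overall. Those are reasonable for cylinders and lamellae, provided everything stays in the film.

Electrospraying should remove solvent and deposit all three polymers together. Then comes vacuum at 220 °C. At 1 kg/mol the homopolymers are only about ten units long, with shorter chains in the distribution, and they have at most 300 nm to diffuse to a continuously pumped surface. I can't treat them as involatile, and short PMMA might also unzip, depending on its end groups. Substantial loss is a real risk, and they make up 55% of the film.

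If both leave, both blends drift towards the neat copolymer's 69% PS. The first stays cylindrical with an altered spacing, but the intended lamellar blend could become cylindrical too. It would still give a strong in-plane peak, and 2π/q would report a period for nonexistent lamellae, 13% below the true cylinder distance. Triplicates would all share the error.

Orientation matters too, since a brush that suits the neat copolymer needn't stand either blend upright through 300 nm. One peak can't settle either issue, but the full scattering pattern should help.

I'll therefore index each annealed film's two-dimensional pattern before converting, regardless of its recipe. In-plane rods at 1:√3:2 indicate upright hexagonal cylinders and get (2/√3)(2π/q), using the first-order peak. Rods at 1:2:3 without hexagonal reflections support upright lamellae and get 2π/q. Spots from lying domains need a lattice fit including the vertical component. Because the form factor can suppress √3, any film with ambiguous higher orders gets an SEM image before I assign its spacing.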